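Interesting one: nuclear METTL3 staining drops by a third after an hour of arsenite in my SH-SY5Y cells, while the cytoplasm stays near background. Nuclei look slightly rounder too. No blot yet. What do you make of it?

I wouldn't call it export yet. My first suspicion is reduced antibody access, since arsenite rapidly changes protein interactions and modifications, and an hour is fairly quick for losing a third of the protein.

Check the geometry first, though, because you already have the images. Rounder nuclei can change mean or single-plane intensity without losing anything. Compare background-subtracted integrated intensity, ideally from summed z-stacks, and see whether DAPI falls too. If the drop disappears, shape explains it.

If it holds, repeat at 0, 15, 30 and 60 minutes, lysing parallel wells directly in hot SDS buffer so that insoluble protein isn't discarded. A weaker band points to real loss, which you can follow up with 10 µM MG132. A steady band leaves masking or redistribution. Stain with an antibody to another region and try methanol fixation for 10 minutes at -20°C. If either abolishes the drop, masking is likely.

A dark cytoplasm doesn't exclude export, since that pool could be dilute or poorly recognized. Abcam ab195352 largely misses it in immunofluorescence, so if that's your antibody, restain with Proteintech 15073-1-AP, which detects both pools. Fractionation with lamin B1, tubulin and a soluble nuclear marker is the fallback, and either antibody works for that blot. I'd also costain for G3BP1, which confirms the stress response and lets you measure METTL3 within granules, where a small pool is easier to see.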